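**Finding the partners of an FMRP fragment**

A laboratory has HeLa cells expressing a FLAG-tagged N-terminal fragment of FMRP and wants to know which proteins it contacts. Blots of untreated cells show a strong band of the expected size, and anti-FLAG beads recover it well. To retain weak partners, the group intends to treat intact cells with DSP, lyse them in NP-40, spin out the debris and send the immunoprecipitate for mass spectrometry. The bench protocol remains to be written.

Build the protocol around 10 µM DSP, roughly a hundredth of the customary 0.5–2 mM. FMRP associates with itself, RNA and ribosomes, and customary doses probably join these assemblies into networks that sediment with the debris. Most of the bait can be lost before the beads are added. Expect solubility at about 1–10 µM, a range that even four halvings from 1 mM will not reach.

1. Dissolve fresh DSP in dry DMSO at 4.04 mg/mL, which is 10 mM. Make 100× stocks for final doses of 0.5, 1, 5, 10, 25, 50 and 100 µM. Include DMSO alone and, optionally, 1 mM as an over-crosslinked control.
2. Wash the cells and treat them in PBS for 30 minutes at room temperature. Hold cell density and volume per dish constant, including during scale-up.
3. Quench for 15 minutes with 20 mM Tris, pH 7.5.
4. Lyse in 25 mM Tris, pH 7.4, 150 mM NaCl, 1 mM EDTA, 1% NP-40 and 5% glycerol. Spin, and save both fractions.
5. Run equal cell equivalents of pellet and supernatant on a reducing gel. Blot for the fragment and for endogenous FMRP, a known partner.
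6. Plot each protein's pellet-to-supernatant ratio against dose. Take the highest dose before either ratio clearly exceeds its DMSO value. If 0.5 µM already raises it, go lower.
7. Verify crosslinking by looking for larger species on a non-reducing gel and comparing partner recovery with and without DSP.
8. Confirm bait enrichment, then analyze at least three replicates against identically crosslinked cells lacking the fragment. Hits may be indirect or bridged by RNA.

If a pilot is impossible, use 10 µM. The evidence for that figure is narrow, and its advantage over omitting DSP is unproven, which makes step 7 important. Titrate again whenever the bait, expression level or lysis buffer changes.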